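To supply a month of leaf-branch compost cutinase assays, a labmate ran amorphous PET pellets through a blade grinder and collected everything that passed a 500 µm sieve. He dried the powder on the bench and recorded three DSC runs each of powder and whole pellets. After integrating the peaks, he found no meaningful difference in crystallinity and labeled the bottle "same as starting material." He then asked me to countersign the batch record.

Comparing crystallinity is where nearly everyone would begin, but it treats all noncrystalline PET as alike. Cutinase readily attacks the mobile amorphous portion and struggles more with the rigid portion, and a grinder can move material from the first to the second while crystallinity stays put.

I asked him to return to the first heating of each run and measure the glass-transition jump, which comes from mobile material alone. With heat capacity calibrated, he should fit peak-free baselines on either side, read their offset at the midpoint in W/g, and divide by the heating rate in K/s. That value divided by 0.405 J/(g·K) is the mobile fraction. Whatever is neither mobile nor crystalline is the rigid fraction.

I will sign if both also match the pellets. If the mobile share has dropped and the rigid share has grown beyond measurement uncertainty, the bottle fails, and its replacement should be pre-frozen in liquid nitrogen and ground cold. The baselines deserve care, since misreading the jump by 0.02 J/(g·K) shifts the answer five percentage points.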